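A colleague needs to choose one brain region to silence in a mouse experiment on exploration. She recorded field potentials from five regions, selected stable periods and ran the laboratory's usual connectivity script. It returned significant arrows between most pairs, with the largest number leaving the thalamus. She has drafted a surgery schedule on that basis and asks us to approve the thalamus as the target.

Hold the surgery until a nonlinear analysis has checked the ranking. Routine scripts commonly use linear measures such as partial directed coherence (PDC). Just a few nonlinear couplings can make these produce false arrows throughout a network, so the apparent hub may be an artefact. Phase-shuffled controls can pass those arrows, probably because shuffling also removes the proxy relationships the misfitting model relied on.

First, establish the linear result. Choose a multivariate autoregressive order by the Bayesian information criterion, and transform the coefficient matrices as A(f) = I − Σ_m A_m exp(−2πifm/fs), where fs is the sampling rate. PDC from region j to region i equals |A_ij(f)|²/Σ_k|A_kj(f)|². Use no fewer than 100 phase-randomised surrogates.

Next, calculate partial mutual information on mixed embedding (PMIME), allowing for the longest plausible delay. Build each region's predictor set one lagged variable at a time, taking the largest nearest-neighbour estimate of conditional mutual information (MI) with its future, until nothing significant is added. An arrow exists wherever MI(future; driver's selected lags | other selected lags)/MI(future; all selected lags) exceeds zero.

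Then compare the number and placement of arrows. If PDC has many more and agrees poorly, suspect nonlinearity and withdraw its entire ranking, even if the thalamic links look linear. Rank by PMIME instead, unless the regions may communicate within particular frequency bands. PMIME can fail there, while PDC remains useful for linear coupling. If coupling seems both band-specific and nonlinear, these analyses leave the target undecided.

Finally, test the chosen measure, since support for this approach is thin and findings differ among groups. Simulate known wiring with her recording length and spectra, using linear, quadratic and band-limited links. Across about 100 runs of each, tally all possible edges. Nonexistent ones should turn up at about the significance level or less. Approve the thalamus if it still leads under a measure that passes and recovers the true links.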